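A diagnostic scientist might assume that an intact PCR target means that papillomavirus has not integrated into its host's DNA. However, a short target loses signal only when the viral circle breaks within it or loses it. Integrations that disrupt other regions pass unnoticed.

A protein biochemist can be misled in much the same way. Detergent agarose gels retain resistant aggregates but disrupt fragile assemblies and separate small ones poorly, so quite different preparations can appear identical. In both fields, a selected subset is mistaken for the whole population.

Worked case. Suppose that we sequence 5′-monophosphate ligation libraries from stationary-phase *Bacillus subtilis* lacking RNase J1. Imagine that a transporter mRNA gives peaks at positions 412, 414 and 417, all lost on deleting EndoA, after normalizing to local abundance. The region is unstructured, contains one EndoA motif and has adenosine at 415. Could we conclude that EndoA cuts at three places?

The inference treats the ends that qualify for detection as a full inventory. Whenever a method selects by form, the original species may be the very one excluded. The ligase here is as selective as the short target or the detergent, and EndoA's 5′-hydroxyl products fail its requirement. The three peaks would thus represent later forms, and we would report three false sites while missing the real one.

The relation between those forms and the cut must be learned from this system. An unidentified activity removes two nucleotides from the hydroxyl end, exposing a monophosphate at +3 and leaving essentially no signal at +1. Trimming can continue, and adenosine at +6 is associated with additional shifts of five nucleotides or more. The likely reading is therefore one cut, just before 410. Test it by mapping dephosphorylated 3′ ends in a strain lacking the four known 3′ exonucleases, which should give a single end at 409. A kinase-treated library should recover its partner at 410.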